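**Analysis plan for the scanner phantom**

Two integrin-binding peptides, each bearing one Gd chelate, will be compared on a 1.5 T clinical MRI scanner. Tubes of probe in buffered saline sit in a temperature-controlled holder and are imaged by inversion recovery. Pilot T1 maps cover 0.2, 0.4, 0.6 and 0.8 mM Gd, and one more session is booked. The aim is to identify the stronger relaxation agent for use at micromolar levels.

The customary analysis would regress each tube's 1/T1 on concentration and rank the slopes. However, peptide conjugates may self-associate and tumble more slowly as concentration rises, so this could simply select the stickier peptide. The effect may approach twofold, although evidence is sparse and its size at this field must be measured.

We will therefore image eight concentrations from 0.02 to 2.5 mM, where soluble, made from Gd-assayed stocks. Inversion times will cover both the shortest and longest T1. Replicate blanks and dilute tubes will be spread around the holder, since a biased blank creates a false trend proportional to 1/c.

Each tube will yield its own r1 = [1/T1(tube) − 1/T1(blank)]/c, in seconds and mM Gd, plotted with uncertainty against log concentration. Only flat profiles will be reduced to a slope. Rising profiles will be reported whole and ranked by their dilute plateau or, failing that, by their lowest reliable value, flagged as a probable upper bound. The ranking will apply to unbound probes at this field and temperature.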